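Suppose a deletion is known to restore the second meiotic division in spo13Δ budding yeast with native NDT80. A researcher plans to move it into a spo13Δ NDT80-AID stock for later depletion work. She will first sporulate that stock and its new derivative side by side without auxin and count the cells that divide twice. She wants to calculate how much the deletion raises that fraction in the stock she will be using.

Each scored cell either completes two divisions or does not, so k successes among n cells estimate a probability, p = k/n, for that genotype. Write it as p(d,t), where d and t equal 1 when the deletion and the tag are present.

Trouble arises when p(1,1) − p(0,0) is credited to the deletion, because

p(1,1) − p(0,0) = [p(1,1) − p(0,1)] + [p(0,1) − p(0,0)].

The last bracket belongs to the tag and is about one half. Even uninduced, the degron lowers Ndt80 roughly tenfold and suppresses spo13Δ. The first bracket is the deletion's effect in tagged cells, which alone would not establish rescue in untagged ones.

Here, however, rescue with native NDT80 is already established, and the first bracket is exactly the quantity wanted. Her two strains measure it directly:

D = p(1,1) − p(0,1).

The ordinary comparison is therefore right, with no further strains. She should calculate D for each independent pair of cultures and report its mean and standard error as the deletion's effect in the NDT80-AID stock.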